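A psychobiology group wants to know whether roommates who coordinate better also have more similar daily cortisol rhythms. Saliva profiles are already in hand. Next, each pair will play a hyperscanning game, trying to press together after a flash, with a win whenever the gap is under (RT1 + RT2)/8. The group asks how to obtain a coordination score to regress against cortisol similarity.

The regression needs wins that reflect coordination. Independent racers averaging 300 ms, with 40 ms standard deviations, produce differences with a standard deviation of 40√2 ≈ 57 ms. Most fit the 75 ms margin, so fast margins must shrink.

Using seconds, define A = (exp(RT) − 1)/2.5 below 1.6 s and A = RT otherwise. Score the fraction of rounds with |RT1 − RT2| < (A1 + A2)/8. Warn roommates that haste makes winning harder, but conceal the formula and breakpoint.

Success varies among laboratories, so confirm that real pairs beat shuffled pairs before fitting the regression.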